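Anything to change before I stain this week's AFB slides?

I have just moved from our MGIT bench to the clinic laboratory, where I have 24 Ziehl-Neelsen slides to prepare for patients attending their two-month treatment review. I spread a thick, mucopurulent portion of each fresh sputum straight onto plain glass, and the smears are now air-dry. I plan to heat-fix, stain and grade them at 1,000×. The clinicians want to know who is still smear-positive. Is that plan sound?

Best answer: Your smears are untreated sputum, which brings its own mucus and protein to the slide. That material dries onto the glass and holds the bacilli, and routine heat fixation is the established preparation for it. Go ahead as planned.

Your old bench is where fixation needs more thought. Smears of liquid culture wash off readily after heating alone, despite the albumin in the broth. Following the heat with UV-C, for about 10 minutes in a crosslinker or at least 4 hours under a cabinet lamp, makes that albumin an effective adhesive. You have no broth smears here. UV can also weaken acid-fast staining, which would be unwelcome in treated patients who may have few bacilli left.

Heat-fix according to your local procedure, stain with hot carbol fuchsin, decolorize and counterstain. Include known positive and negative slides, and treat fixed smears as potentially infectious. Examine at least 100 oil-immersion fields before calling a slide negative, and report the positives on your usual grading scale.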